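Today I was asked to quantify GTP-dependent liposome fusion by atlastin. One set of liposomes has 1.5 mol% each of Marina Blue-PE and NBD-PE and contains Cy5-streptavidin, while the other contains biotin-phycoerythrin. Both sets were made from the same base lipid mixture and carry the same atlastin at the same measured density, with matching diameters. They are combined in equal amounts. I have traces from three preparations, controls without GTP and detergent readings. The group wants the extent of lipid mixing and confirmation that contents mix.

These traces arise because fusion spreads the lipid dyes over more membrane, brightening the donor, and lets the trapped probes bind each other, producing FRET. When the partners differ, as synaptobrevin and syntaxin-1–SNAP-25 liposomes do, the amplitudes can depend on which partner holds which probes. One side might extract dye from the other, or fuse repeatedly, although these explanations remain unproven. That kind of system has to be run with the probes reversed as well.

Here, both partners have the same protein, density, base lipids and size. Moving the probes across would simply recreate the samples I already have. There is no second orientation to test, so I will do the usual analysis.

1. I will confirm the lipid concentrations and check that the controls without GTP stay nearly flat.
2. I will check that the content runs included 5 µM external unlabeled streptavidin to suppress leakage signals, and that the content detergent calibration omitted it.
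3. I will normalize each donor trace as (F(t) − F)/(F₀ − F), where F is the starting intensity and F₀ is the dilution-corrected intensity after detergent. I will then subtract the corresponding control.
4. I will prepare standards at several dye densities and calculate E = 1 − F/F₀ for each. From starting density x, one round of equal-sized fusion predicts [E(x) − E(x/2)]/E(x). At my dye density that is only about 15–20%, so percent of the detergent signal is not percent of liposomes fused.
5. I will normalize the content signal to its own detergent reference and use a titration of the two probes to judge its response.
6. I will report the mean and spread across the three preparations.

Provided that protected content mixing accompanies the GTP-dependent lipid signal, I will interpret the reaction as fusion and quote the calibrated extent from this one labeling arrangement.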